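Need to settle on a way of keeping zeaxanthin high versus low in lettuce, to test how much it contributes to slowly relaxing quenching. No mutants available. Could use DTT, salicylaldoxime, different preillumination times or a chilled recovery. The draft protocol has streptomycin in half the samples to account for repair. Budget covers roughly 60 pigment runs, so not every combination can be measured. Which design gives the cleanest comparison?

Use DTT versus no DTT under identical light and temperature, and replace streptomycin with lincomycin. DTT blocks zeaxanthin formation, giving a large contrast for the same light dose. Streptomycin can slow zeaxanthin epoxidation even when Fv/Fm matches the controls, so it may change the very pigment you are testing. Lincomycin is the more specific repair inhibitor, but it could share this effect if blocked repair is the cause, which is still uncertain.

Cut matched discs from four plants at the end of the night, since DTT cannot remove existing zeaxanthin. Infiltrate with water, 1 to 3 mM fresh DTT, 1 mM lincomycin or both, and let the waterlogging clear. Give about 1,000 µmol photons m⁻² s⁻¹ for 30 to 60 minutes at 20 °C, followed by recovery at 10 to 20 µmol.

Measure pigments at the end of high light and after 30 and 120 minutes of recovery. Four treatments, three times and four plants take 48 runs. Spend four more on starting levels and eight on a pilot to find the lowest effective DTT dose. Fluorescence is cheap, so follow it more often, recording Fo and Fm after a fixed dark interval.

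Your key comparison is lincomycin with and without DTT, using the quenching left after the fast component has relaxed. Extra quenching that fades alongside zeaxanthin while repair is blocked supports a zeaxanthin contribution, especially if Fo is also lowered. DTT can increase photodamage, so the difference may underestimate that contribution. If DTT discs end up with higher Fo and persistently lower Fv/Fm, shorten the exposure. Use each treatment's measured zeaxanthin in the analysis, and check whether it falls more slowly with lincomycin than with water before attributing their difference in quenching entirely to repair.

If DTT harms even unstressed discs, fall back on short versus long preillumination at moderate light, accepting that the light histories differ. Salicylaldoxime is useful as a later test of whether retaining zeaxanthin prolongs quenching, but it has other effects on photosynthesis. I would skip chilled recovery, because it slows repair and epoxidation together.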